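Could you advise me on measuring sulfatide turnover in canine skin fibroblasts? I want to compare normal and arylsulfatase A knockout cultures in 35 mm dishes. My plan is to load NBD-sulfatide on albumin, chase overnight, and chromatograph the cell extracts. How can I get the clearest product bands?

Analyze the chase medium too, because in human fibroblasts it gives much stronger product signals than the cells.

Also try adding, per dish, 5 nmol NBD-sulfatide in 1.5 µL methanol mixed with 1.5 µL FuGENE HD. In enzyme-deficient mouse astrocytoma cells, this triples or quadruples cell-associated label relative to albumin, perhaps through positively charged complexes binding the surface, perhaps through lipid dispersal unrelated to charge.

Run both carriers on your dog cells. Adopt FuGENE HD if it increases enzyme-dependent products without harming viability, and otherwise keep albumin.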